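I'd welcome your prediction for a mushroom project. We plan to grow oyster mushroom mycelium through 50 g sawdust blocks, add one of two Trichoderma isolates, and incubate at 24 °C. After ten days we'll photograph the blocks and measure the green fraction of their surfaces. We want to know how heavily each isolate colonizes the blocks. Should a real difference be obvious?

Your camera will sample the skin of an object that can be occupied throughout. Whenever that is so, similar exteriors can enclose very different amounts.

On agar, Trichoderma can spread beneath another fungus or grow more densely without covering more of it. I suspect the same in sawdust, where the green also mainly marks spores. An isolate growing mostly inside could look like the weaker colonizer.

You can check by counting its DNA. Photograph each block, then weigh, freeze and homogenize the whole thing, and extract a weighed portion. Run absolute qPCR with Trichoderma-specific primers for a target of equal copy number in both isolates. Confirm that mushroom-only blocks give no signal, and dilute extracts to test for inhibition by the wood. Scale to copies per block, note sporulation because spores contribute DNA, and see whether the totals rank the isolates as the photographs do.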